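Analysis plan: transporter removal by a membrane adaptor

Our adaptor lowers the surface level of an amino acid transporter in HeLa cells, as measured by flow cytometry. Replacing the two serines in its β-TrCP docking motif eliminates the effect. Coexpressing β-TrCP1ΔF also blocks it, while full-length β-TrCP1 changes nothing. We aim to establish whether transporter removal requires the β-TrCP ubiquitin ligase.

We will first compare wild-type and mutant adaptor in parental, β-TrCP1/2 double-knockout and add-back cells, dividing each signal by that line's adaptor-free signal. Our existing data establish only motif dependence, because mutation destroys the site and ΔF covers it, however full-length receptor behaves.

If wild-type activity falls to the mutant's level and returns with add-back, we will report ligase dependence. A remaining advantage will support a ligase-independent motif role, which surviving siRNA could not establish. Precedent is limited and conflicting, so we will check each cell type we make claims about.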